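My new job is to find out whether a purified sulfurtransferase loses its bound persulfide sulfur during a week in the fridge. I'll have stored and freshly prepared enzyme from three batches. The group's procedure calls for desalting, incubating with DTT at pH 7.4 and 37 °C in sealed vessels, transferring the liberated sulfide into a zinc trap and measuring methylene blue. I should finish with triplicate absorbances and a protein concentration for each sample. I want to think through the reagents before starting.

Does the reductant belong here? I ask because cysteine-containing proteins shed sulfide in hot alkali without one. Adding one can even hurt: albumin in 0.2 M NaOH at 80 °C returns far less sulfide when 0.45 M ascorbate is present, for reasons still unresolved.

But my incubation is at pH 7.4. There is no hot alkali to drive release, and reduction is what defines the pool I'm after. Removing DTT would remove the reaction I need. Switching to hot phosphate would measure a different quantity, potentially including ordinary disulfides. The group's procedure fits the question, so these are my steps.

1. I'll desalt stored and fresh enzyme identically to remove small sulfur compounds, then measure protein in the recovered fractions.
2. I'll dispense equal amounts of protein in triplicate into the usual deoxygenated pH 7.4 buffer.
3. I'll prepare protein-free blanks containing DTT, plus enzyme without DTT to show how much sulfide appears independently of reduction. Those controls get their own matching blanks.
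4. I'll add DTT to the assay vessels at the group's standard concentration, seal immediately and incubate everything at 37 °C for the prescribed time.
5. I'll transfer the sulfide as gas into the zinc traps. This leaves behind DTT, which can interfere with colour development.
6. I'll develop methylene blue and calibrate with sulfide standards carried through the same incubation and transfer.
7. After blank correction, I'll subtract the no-DTT value and express the remainder as DTT-releasable sulfide per mole of enzyme.
8. I'll average the triplicates and calculate the stored-minus-fresh difference within each batch, treating the batches as my independent replicates.

Each pair will get identical handling so that a difference in sulfide escape doesn't masquerade as a storage effect. I'm keeping the DTT and running the procedure as written.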